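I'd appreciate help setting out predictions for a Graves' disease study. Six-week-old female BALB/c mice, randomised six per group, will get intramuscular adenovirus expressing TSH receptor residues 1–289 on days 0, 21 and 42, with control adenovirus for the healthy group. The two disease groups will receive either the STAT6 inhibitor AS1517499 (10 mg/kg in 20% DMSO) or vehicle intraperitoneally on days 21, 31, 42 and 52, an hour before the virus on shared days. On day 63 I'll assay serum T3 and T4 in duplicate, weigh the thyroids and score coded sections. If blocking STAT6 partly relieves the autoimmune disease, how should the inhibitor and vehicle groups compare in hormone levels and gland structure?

Your predictions follow from what drives this model. Expressing the receptor's A-subunit induces antibodies that stimulate the TSH receptor, raising hormone output and enlarging the gland independently of pituitary control. STAT6 carries IL-4 and IL-13 signals, so blocking it could reduce the antibody response, the growth of thyroid cells, or both. Either would move hormones and structure towards normal.

I did consider whether the gland might enlarge as hormones fall, as it can with antithyroid drugs. That happens when hormone synthesis is blocked enough to raise TSH. Partial relief of the autoimmune stimulus should leave TSH suppressed or bring it back towards normal, so I wouldn't expect a compensatory goitre.

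The schedule could limit the effect, since treatment begins after priming and ends 11 days before sampling. However, two doses coincide with the boosts, and effects on antibody production and tissue growth can outlast the drug. This bears on how much relief you get, without reversing its direction. Also, not every immunised BALB/c mouse becomes hyperthyroid, so a couple of non-responders could noticeably shift a group of six. A serum T4 and receptor antibody sample before dosing on day 21 would help you interpret that, although some mice will respond only after boosting.

If STAT6 blockade partly relieves the disease, you should see T4 and T3 highest in the vehicle group, lower with the inhibitor, and lowest in the healthy controls, with T4 probably separating more clearly. Thyroid weights should follow the same order. Vehicle glands should show diffuse enlargement, tall, crowded follicular cells, papillary infolding and reduced or scalloped colloid. Inhibitor glands should have flatter epithelium, fewer infoldings and better-filled follicles, with some residual hyperplasia. Lymphocytic infiltration is usually slight in this model, so base your score on hyperplasia. Measuring stimulating antibodies on day 63 would help show whether the benefit comes from a weaker immune stimulus or a less responsive gland.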